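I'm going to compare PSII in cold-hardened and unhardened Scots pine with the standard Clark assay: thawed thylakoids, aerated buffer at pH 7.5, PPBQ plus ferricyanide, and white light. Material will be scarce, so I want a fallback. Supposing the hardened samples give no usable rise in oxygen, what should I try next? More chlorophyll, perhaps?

Best answer: You would be reading a flat balance as a lack of activity. A balance also stays flat, or falls, when a competing process cancels the one you want. Adding more sample then scales up both.

In hardened pine the competitor is light-driven oxygen consumption, which continues alongside PPBQ and ferricyanide. It trims even a summer signal and can swamp an early-spring one, so it may do the same to your hardened samples. You could use up your material and still wrongly decide that hardening abolishes PSII activity.

Remove the dissolved oxygen instead, preferably from the first run. Sparge the closed chamber with nitrogen until it reads zero. Inject the thylakoids with the lamp off, and keep sparging for the 8–10 seconds needed to regain zero. Stop, seal without bubbles, illuminate promptly for a minute and use the early slope. Handle both groups this way. A rise that appears only after purging shows that oxygen-dependent interference was hiding it.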